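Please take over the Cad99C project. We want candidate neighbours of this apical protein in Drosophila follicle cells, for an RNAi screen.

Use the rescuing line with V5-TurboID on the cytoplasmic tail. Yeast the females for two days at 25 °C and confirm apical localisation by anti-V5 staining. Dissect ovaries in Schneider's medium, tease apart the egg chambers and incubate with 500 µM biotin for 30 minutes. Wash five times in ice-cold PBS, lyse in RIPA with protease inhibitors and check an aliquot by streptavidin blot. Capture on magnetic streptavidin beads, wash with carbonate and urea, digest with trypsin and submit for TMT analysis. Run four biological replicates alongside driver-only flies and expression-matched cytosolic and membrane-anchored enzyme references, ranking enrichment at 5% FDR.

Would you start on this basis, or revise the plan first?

Picture the enzyme on the inner face of the follicle cell microvilli. It has access to ATP there and will label neighbours of the Cad99C tail, so we should expect cytoplasmic and membrane candidates. A tag could obstruct binding at the tail, but rescue and apical V5 staining together argue that the fusion works and sits where it should.

Yeast stimulates egg production, but it also supplies biotin, and Schneider's medium commonly contains some through its yeast extract. TurboID will therefore be labelling before our 30-minute incubation begins, including while the fusion travels to the surface. That would undermine a timed snapshot, but we only want candidates, and the reference flies receive the same diet. Free biotin could also compete for the beads. However, five washes should remove most of it, and the small tissue volume limits what remains inside.

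Teasing the chambers apart may injure some cells, but the apical surface faces inward toward the oocyte, and a short incubation in Schneider's is gentle. Ice-cold PBS can disassemble microtubules and shift proteins, yet it also largely stops labelling, and the marks already made are covalent. For the same reason, RIPA, carbonate and urea can break complexes without erasing our record of proximity. RIPA may leave cross-linked eggshell behind, but that material lies across the membrane from the enzyme and was never our target.

Ovaries also bring abundant yolk and naturally biotinylated carboxylases, while trypsin releases some streptavidin peptides. Stringent washing reduces the yolk, and driver-only flies reveal the remaining background. That background may compress TMT ratios, which would tend to cost us weak candidates rather than invent strong ones. The expression-matched cytosolic and membrane references then discount proteins labelled merely for being abundant or near a membrane.

I would start as planned, and I am fairly confident that none of these risks warrants a revision. Some hits may simply share the apical compartment with Cad99C, but those are legitimate neighbours for the RNAi screen to test.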